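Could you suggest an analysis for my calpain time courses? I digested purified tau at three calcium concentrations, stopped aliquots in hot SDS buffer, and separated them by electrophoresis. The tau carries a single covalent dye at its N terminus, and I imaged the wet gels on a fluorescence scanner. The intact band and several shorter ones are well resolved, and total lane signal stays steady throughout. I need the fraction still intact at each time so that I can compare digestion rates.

You can use ordinary band fractions. They become doubtful when bands are detected by an antibody, which may report a fragment much more or less efficiently than its parent despite an identical epitope. You read a covalent dye directly in the gel, with one label on each visible molecule and no transfer or antibody binding involved. The steady lane total also supports treating signal as a count of labeled ends.

1. Choose unsaturated scans and subtract local background from every band.
2. Divide the intact band's fluorescence by the summed fluorescence of all tau bands in that lane. Do not divide by mass, since long and short forms each carry one dye.
3. Plot this fraction against time for each calcium concentration.
4. Where the decline is exponential, fit f(t) = f(0) × exp(−kt). Otherwise, compare initial slopes, since calpain can lose activity during incubation.
5. Repeat with independent digests and report the rates with their uncertainty.

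These rates will tell you how calcium affects the first cut in tau, with no further calibration needed.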